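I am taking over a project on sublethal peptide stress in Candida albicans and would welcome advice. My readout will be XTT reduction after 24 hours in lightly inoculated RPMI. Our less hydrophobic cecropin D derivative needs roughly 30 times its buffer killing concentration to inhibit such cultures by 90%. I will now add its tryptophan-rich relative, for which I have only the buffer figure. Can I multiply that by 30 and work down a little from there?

A buffer figure comes from briefly exposing cells to peptide with little salt around and counting survivors. An XTT value comes from their metabolism after a day in a complete medium. The gap between those numbers belongs to the individual peptide, and relatives need not share it. Your tryptophan-rich peptide reaches 90% inhibition in dilute RPMI at its buffer killing concentration, so multiplying would overshoot about thirtyfold. Different salt sensitivity might explain this, although other ingredients could be responsible.

Set up twofold dilutions of each peptide across 0.4–100 μM, with wells on both sides of the buffer figure and wells without peptide. Keep your RPMI, light inoculum and 24-hour incubation. Find where the XTT signal falls by 90%, and examine the lower concentrations with Sytox Orange. You want reduced activity with most cells unstained. Use closer spacing if the series jumps past that state, and plate for colonies if survival matters.

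For the new peptide, leave out the factor of 30 and choose from the wells below its buffer figure.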